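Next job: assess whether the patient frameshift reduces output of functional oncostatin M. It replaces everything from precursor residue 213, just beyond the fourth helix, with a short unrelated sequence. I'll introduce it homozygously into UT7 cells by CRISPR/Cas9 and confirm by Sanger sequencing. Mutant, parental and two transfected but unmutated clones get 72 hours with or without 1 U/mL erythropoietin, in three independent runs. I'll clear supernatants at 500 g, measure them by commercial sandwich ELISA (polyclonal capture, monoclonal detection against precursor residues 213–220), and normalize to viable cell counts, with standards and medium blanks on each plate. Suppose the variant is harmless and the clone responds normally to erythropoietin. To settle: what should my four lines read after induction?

I'll start with what each line secretes and what the antibodies can see. Erythropoietin activates STAT5 in UT7 cells, which induces OSM, so all four lines should make more protein. A harmless variant is plausible, since the four-helix bundle that binds the receptors is retained.

The detection antibody, however, recognizes residues 213–220, and the frameshift replaces everything from 213 onward. The polyclonal antibody should capture the mutant protein, but the monoclonal will have nothing to bind. Because the edit is homozygous, no normal allele supplies any signal. I'd expect essentially complete loss of detection, which standards, blanks and cell counts cannot correct.

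Could normal processing remove the epitope from wild-type OSM too? The C-terminal propeptide is cleaved just downstream of this stretch, so the mature protein should retain it and the controls should remain measurable.

After induction, I therefore expect the parental line and both unmutated clones to read clearly above their uninduced levels, at broadly similar values allowing for clonal variation. The mutant should read at the medium blank, or below the detection limit, with or without erythropoietin, even while secreting normal amounts of active OSM. That would look exactly like a null allele. I'd switch to an antibody pair whose epitopes both lie upstream of 213 and check equal recovery of recombinant mutant and wild-type protein. To assess function, I'd test the supernatants for STAT3 phosphorylation in OSM-responsive cells, using receptor blockade or a neutralizing antibody against the shared core to confirm specificity.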